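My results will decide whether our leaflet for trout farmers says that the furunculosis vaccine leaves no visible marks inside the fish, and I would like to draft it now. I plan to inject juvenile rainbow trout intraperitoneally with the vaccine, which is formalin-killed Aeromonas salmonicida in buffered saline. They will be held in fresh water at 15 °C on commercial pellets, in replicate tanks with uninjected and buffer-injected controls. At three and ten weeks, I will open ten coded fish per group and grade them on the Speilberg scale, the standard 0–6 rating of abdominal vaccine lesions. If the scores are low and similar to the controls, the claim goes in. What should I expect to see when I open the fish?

Each fish will yield one Speilberg grade, while the leaflet promises that a farmer will see nothing. What drives that grade? It mainly reflects adhesions between the organs and the body wall. Severe adhesions come chiefly from oil adjuvants, which hold antigen in a persistent depot. This vaccine is in saline, so I expect mostly zeros and ones.

Could needle injury or the scorer's expectations distort the comparison? Buffer-injected fish reveal the needle's contribution, uninjected fish give the background, and coding protects the grading. Is ten weeks too early? At 15 °C that is about 1,050 degree-days, long enough for a reaction to develop, and without a depot I would not expect new adhesions afterward.

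Does a low grade mean no visible marks, then? Killed Aeromonas still carries lipopolysaccharide and other inflammatory material, which draws phagocytes into the abdomen. In salmonids, that response includes melanin-bearing macrophages, which gather where antigen is retained, and their pigment can outlast the inflammation. None of this requires oil or fibrous adhesions. A fish could therefore have freely separating organs but dark specks on its visceral fat, pyloric caeca or peritoneum. The lower Speilberg grades are defined essentially by adhesions, so that fish could score like a control while contradicting the leaflet.

Would so few fish reveal occasional marking? If one in ten were affected, a sample of ten would miss it about 35% of the time. Even ten spotless fish remain compatible with roughly a quarter of the stock being marked.

When the fish are opened, I am fairly confident you will find few adhesions and scores close to the controls, but there is a real risk of visible dark pigment in vaccinated fish, at a frequency I cannot predict. Score pigmentation separately while the fish are still coded, and examine about sixty vaccinated fish at ten weeks, so that finding none puts marking below roughly 5%. Until then, the draft should say only “minimal adhesions,” pending the results.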